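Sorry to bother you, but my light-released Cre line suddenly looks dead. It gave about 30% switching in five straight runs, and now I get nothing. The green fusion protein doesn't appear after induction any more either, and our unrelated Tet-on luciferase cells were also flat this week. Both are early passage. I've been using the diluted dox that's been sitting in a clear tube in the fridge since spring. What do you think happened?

Your dox has most likely gone off. Two unrelated Tet-on lines failed together, and the missing green fusion puts the fault before the light step. Dilute doxycycline degrades over weeks in the fridge, faster with light exposure, so a tube from spring is very suspect. Your Cre line is probably fine.

Make a fresh stock from powder at 1 to 10 mg/mL in sterile water, filter it, and freeze single-use aliquots at -20 °C in foil or amber tubes. Dilute it into medium on the day, and replace it every 48 hours during longer inductions.

For a quick test, give both lines no dox, old dox or fresh dox at your usual concentration (typically 0.1 to 1 µg/mL). Luciferase should be clearly up by the next morning, and the green fusion within 24 to 48 hours.

- If only fresh dox works, you have your answer. Discard the old tube and repeat the experiment with your original light settings.
- If neither line responds, recheck the dilution and try another lab's working dox. Then try the previous medium and serum if either changed recently, and test for mycoplasma.
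- If luciferase recovers but the green fusion doesn't, thaw another vial of the Cre line and keep it under its usual selection. Silencing is possible, though unlikely to be this sudden at early passage.
- If the green returns but switching doesn't, check the LED output and timer, and transfect constitutive Cre to confirm that the reporter still works.

If your fusion is PhoCl-based, check the green in a spare well before illumination, because violet light removes that fluorescence as it cleaves the protein. Also, exclude this week's runs as failed inductions, and look over any other recent experiments that used that tube. The dox may have faded gradually, so your switching could even come back a little above 30%.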